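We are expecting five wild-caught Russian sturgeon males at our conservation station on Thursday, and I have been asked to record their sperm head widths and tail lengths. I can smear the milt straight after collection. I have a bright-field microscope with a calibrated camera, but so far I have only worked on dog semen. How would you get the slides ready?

Most people would reach for Diff-Quik or eosin, but standard Diff-Quik and two-minute eosin swell these heads, inflating the widths. Five-second staining avoids visible swelling but leaves tails too faint to measure.

Get Spermac, which shows both clearly, and follow every step. Fix smears for 5 minutes and air-dry at 37 °C for 15 minutes. Stain in A, B and C for 1 minute apiece, rinsing with tap water after each, then air-dry. Check one male's dimensions against his unstained, unactivated sperm under phase contrast, and measure all five from the Spermac slides.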